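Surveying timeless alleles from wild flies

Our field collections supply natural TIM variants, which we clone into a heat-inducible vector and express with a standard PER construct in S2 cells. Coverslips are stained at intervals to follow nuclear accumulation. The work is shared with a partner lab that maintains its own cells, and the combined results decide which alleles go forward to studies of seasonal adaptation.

1. Agree on one subline. Stocks appear to vary in importin α1, which imports TIM together with PER, so pooling labs could make a cell difference look like an allele difference.
2. Before ranking anything, test reference TIM and PER with constitutive full-length importin α1 versus empty vector. This is the decisive check, as evidence about sublines is sparse. Faster or more complete entry reveals a bottleneck that could make distinct alleles look alike.
3. If capacity is limiting, assay every allele with a fixed importin dose and without it. Supplementation relieves the bottleneck but might disguise a weak defect.
4. Include PER plus importin without TIM, and a supplemented pair whose TIM has a mutated nuclear localization signal. Both should remain cytoplasmic, showing that entry still follows the normal route.
5. Sample at 0, 1, 2, 3, 4, 6 and 8 hours to capture onset and plateau. Score at least 100 cells per condition blind, distinguishing nuclear from uniform.
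6. Verify candidates in pacemaker neurons. Extra importin seems to leave fly period unchanged, so what limits entry in a dish may not limit the clock.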